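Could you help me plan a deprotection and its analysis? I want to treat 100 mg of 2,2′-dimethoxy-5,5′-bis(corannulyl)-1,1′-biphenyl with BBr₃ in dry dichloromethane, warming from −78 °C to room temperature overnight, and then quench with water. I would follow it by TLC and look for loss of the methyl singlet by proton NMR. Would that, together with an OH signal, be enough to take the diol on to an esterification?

Yes, that is enough. The related reaction that needs extra care uses the bis(methylthio) version of your compound. Heated at 160 °C in DMF with excess sodium tert-butylthiolate and quenched with HCl, it loses a sulfur and gives mostly a dibenzothiophene. Its NMR pattern is easily mistaken for the disulfide's, so that product needs a sulfur count by accurate mass. Your substrate is a methyl ether and your reagent is BBr₃. Neither contains sulfur, so you should expect the ordinary diol.

Add about 4 equivalents of BBr₃ slowly to the cold solution under nitrogen and let it warm as planned. When TLC of a quenched drop shows complete conversion, cool the flask in ice and add water cautiously in the hood, since HBr is released. Extract, dry and purify the product.

Confirm that the methoxy singlet has gone and that there is an OH signal which exchanges with D₂O. Residual methoxy calls for more time or reagent. Once it is absent, go straight on to your esterification.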